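# Setting feed height and stirring speed in small vessels

## How much does feed height matter?

When a drop of about 10 µL enters 5 mL of 70% ethanol in a round-bottom flask stirred at 400–800 rpm, a 3.5 cm fall makes mixing roughly five to eight times faster than feeding at the surface. A 1.75 cm fall makes it two to three times faster. Doubling speed from 400 to 800 rpm gives about three- to fivefold, so height can matter as much as stirring.

At 200 rpm, a 3.5 cm fall does not shorten mixing, and a 1.75 cm fall nearly doubles the time. There, stirring faster is the right first step, though a surface feed can need 800 rpm to improve.

Faster impact may explain the benefit, but this has not been shown. Height might instead change where drops land in the vortex, which could transfer poorly between vessels. The gain from height is not established for other vessels, viscous feeds or sustained feeding.

## Is the fastest mixing best for making particles?

Not necessarily. When precipitating silk fibroin in isopropanol, raising the feed improves yield under weak stirring. From 3.5 cm, however, expect to lose about two-thirds of the yield by going from 200 to 800 rpm. Choose settings by size, polydispersity and yield together.

A good compromise for silk is 1.75 cm and 400 rpm. Feed 1 mL of 3% w/v silk at 1 mL/min through a 0.33 × 51 mm needle into 5 mL of isopropanol at 18–22 °C. Use a 10 mL round-bottom flask with a 15 × 6 mm bar.

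Keep flow rate Q and bore diameter d fixed during comparisons, so that needle wall shear rate, 32Q/(πd³), stays constant.

## How can I measure mixing time?

One workable method uses methyl red and thymol blue in 5 mL of 70% ethanol. Acidify with 2.5 µL of 0.5 M HCl and clamp the feed, measuring height from the liquid surface. Stir for at least ten revolutions, then add 10.5 µL of 0.15 M NaOH.

Film the red-to-yellow change at 240 frames per second. Within a fixed image region, calculate the standard deviation of normalised green intensity. Time its 95% approach to the fully mixed value, averaged over the last ten frames.

## Should I raise the feed in my vessel?

At working speed, time four additions each from 0 and 3.5 cm. If the gain exceeds the scatter, raise the feed, provided size and yield remain acceptable. Otherwise, repeat at double speed, and rely on stirring if height still does not help. If you cannot measure mixing, start a similar flask at 1.75 cm and 400 rpm.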